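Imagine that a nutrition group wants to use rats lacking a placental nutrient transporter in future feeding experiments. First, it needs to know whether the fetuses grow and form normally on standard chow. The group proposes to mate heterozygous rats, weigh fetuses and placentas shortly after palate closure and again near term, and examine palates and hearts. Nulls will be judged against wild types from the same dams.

Question 1. Every proposed control has a heterozygous mother and develops among mutant siblings. Why does that matter?

Answer. Anything affecting the entire pregnancy would affect the controls too, and so drop out of the comparison. In one mouse line, Dio3 on C57BL/6J, intercross fetuses of all genotypes are similarly underweight around E14.5, and some wild types have palate and heart defects. Enzyme deficiency in the mother or neighboring fetuses is a possible cause. Such masking is unproven for rats or transporter genes, but the group's present design could not detect it.

Question 2. What design should the group start with?

Answer. It should add litters from two wild-type parents at both collection ages. These matings must run at the same time as the intercross, with same-colony breeders of matching age and parity, or parental differences could pass for a phenotype.

The three intercross genotypes and the added wild types form four groups that stay separate throughout. Weights are compared within litters and between crosses at each age individually, since a gap can change direction, as it does near term in the Dio3 mice. Defects are scored in every group at both ages and plotted against weight, without presuming that early defects are temporary delays.

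Question 3. Suppose the siblings all match, but weigh less than the offspring of wild-type parents. What follows?

Answer. The group should first test the gap between the two sets of wild types, using narrow mating windows, litter means, and control breeders that are wild-type siblings of the heterozygotes. Assigning it to the dam or to hormone exposure would also require reciprocal heterozygote × wild-type crosses and hormone measurements. If the gap survives the recheck, the group should report both baselines and describe the intercross fetuses as underweight at that age.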